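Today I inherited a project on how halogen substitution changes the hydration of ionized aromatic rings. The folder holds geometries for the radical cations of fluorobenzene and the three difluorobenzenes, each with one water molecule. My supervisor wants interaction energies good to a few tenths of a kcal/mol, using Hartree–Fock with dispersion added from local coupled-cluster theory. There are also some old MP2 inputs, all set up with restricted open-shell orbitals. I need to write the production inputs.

Most people would start by copying the restricted open-shell (ROHF) setup. It is spin-pure, it suits MP2, and the dispersion step needs a restricted determinant anyway. But none of that tells me where to get the Hartree–Fock energy in this method, HFLD.

The two terms are separate choices. Dispersion is nearly indifferent to the reference, while the Hartree–Fock interaction is sensitive to it. For ions like mine with water, unrestricted Hartree–Fock (UHF) tends to do best, and restricted energies can use up my whole error allowance. MP2 favors the opposite choice, so the old inputs are no guide. Spin polarization might explain the advantage, but that is not established, and I cannot assume a direction for the error and correct it afterward.

This is what I will do.

1. I will run UHF on each complex, then on its ion and water at the same geometry in the complex's basis.
2. I will form ΔE_UHF = E_UHF(complex) − E_UHF(ion) − E_UHF(water), making sure my script reads the UHF energies and not those of the quasi-restricted orbitals (QROs).
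3. I will compute dispersion with QROs and report ΔE_UHF + E_disp. I will use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, checking that virtual orbital localization succeeds. I will not extrapolate the pair natural orbital space.
4. I will record ⟨S²⟩ for every complex and bare ion. If one lies more than about 0.2 above 0.75, I will compute ROHF and QRO totals too, since UHF can then be the worst choice. That figure is a warning rather than a firm cutoff.
5. I will check one complex with DLPNO-CCSD(T), preferably one where the references disagree. If its local energy decomposition shows a large nondispersive term, changing the reference will not help, and I will use the full method.

Unless those checks reveal a problem, the UHF-based totals go to my supervisor.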